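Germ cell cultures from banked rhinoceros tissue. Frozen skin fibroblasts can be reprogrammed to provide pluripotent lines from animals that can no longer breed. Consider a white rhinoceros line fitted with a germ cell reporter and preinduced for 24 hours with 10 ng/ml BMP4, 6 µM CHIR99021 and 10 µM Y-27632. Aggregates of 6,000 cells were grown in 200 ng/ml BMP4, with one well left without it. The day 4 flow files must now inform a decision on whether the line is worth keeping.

A quick report could reject a competent line. If the analyst sets the threshold above everything in the BMP4-free well, any germ cell-like cells there become background, and the treated wells may appear empty too. Yet that single well may hold the best induction on the plate. Following exposure to BMP4 and a WNT agonist, some lines respond to additional BMP4 by making fewer germ cells.

First redraw the threshold using undifferentiated and reporter-free samples, and score every well as an experimental condition. Next repeat the induction at 0, 10, 30, 100 and 200 ng/ml, with full replication throughout. In an induced line of this kind, be prepared for the maximum to lie at zero. Judge each dose by its positive percentage and its yield, calculated as positive fraction times live cells per aggregate. Sorted cells should show SOX17, TFAP2C, POU5F1 and NANOS3 expression and diminished SOX2.

The evidence for this behavior is narrow, so titrate clone by clone. Retain BMP4 during preinduction, which may be where the cells obtain the BMP signal they require.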